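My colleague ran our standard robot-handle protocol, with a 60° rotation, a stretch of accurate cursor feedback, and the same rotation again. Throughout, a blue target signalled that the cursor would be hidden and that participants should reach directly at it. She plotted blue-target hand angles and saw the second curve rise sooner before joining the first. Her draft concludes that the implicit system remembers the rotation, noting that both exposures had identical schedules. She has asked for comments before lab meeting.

The conclusion does not yet follow. Blue targets require an abrupt switch away from aiming, and incomplete switching leaves some aim in the measurement. Because people retrieve their solution quickly on reexposure, this contamination is greatest just where her curves separate. Identical schedules cannot cancel it. Her data do not prove leakage, but a version that removes the reason to aim would test her interpretation.

I recommend clamping the cursor to a path 15° off target for 80–100 four-target cycles per exposure. Participants should know that they cannot steer it, ignore it, and reach straight. Each exposure should close with about ten no-feedback cycles after matched pauses.

For washout, she should reverse the clamp until median hand angle stays within 5° of the target for six cycles, then provide at least thirty cycles of accurate feedback. This feedback can itself reduce later aftereffects by a few degrees, so she needs a first-exposure control with matched accurate-feedback practice.

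She should fix early and late windows beforehand and compare whole curves with a two-sided cluster permutation test.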